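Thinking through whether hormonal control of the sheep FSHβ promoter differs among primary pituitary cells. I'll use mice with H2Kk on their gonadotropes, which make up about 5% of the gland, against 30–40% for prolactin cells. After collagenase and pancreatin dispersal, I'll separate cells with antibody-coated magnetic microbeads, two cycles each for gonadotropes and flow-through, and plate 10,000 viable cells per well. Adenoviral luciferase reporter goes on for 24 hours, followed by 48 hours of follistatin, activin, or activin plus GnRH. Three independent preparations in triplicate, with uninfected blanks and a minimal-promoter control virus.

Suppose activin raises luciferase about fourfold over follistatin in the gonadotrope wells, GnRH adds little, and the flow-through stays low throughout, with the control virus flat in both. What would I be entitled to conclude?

Purity deserves attention because gonadotropes start at only 5% of the cells. As a rough illustration, if each magnetic cycle retained most gonadotropes and 5% of other cells, purity would reach about 50% after one cycle and over 90% after two. Even poorer sorting would not readily create this result. Carried-over cells resemble the flow-through, which gives little signal, so they would dilute the contrast. To reverse the interpretation, a responsive non-gonadotrope population would have to be selectively concentrated by the beads, which is unlikely.

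Unequal adenoviral delivery could contribute to the difference in brightness. However, delivery largely cancels in each fraction's fold response, and hiding a fourfold induction would require flow-through signals close to the blank. Adenovirus readily infects pituitary cells, including lactotropes, and control-virus signal above uninfected blanks would confirm delivery. The flat control also argues against activin simply increasing cell number or general expression.

The supported conclusion is that activin responsiveness of this sheep FSHβ promoter is concentrated in the gonadotrope-enriched fraction, most plausibly in the gonadotropes themselves, with little activity in the remaining cells taken together. The fourfold figure compares added activin with a baseline in which follistatin suppresses endogenous activin. GnRH adds little under 48 hours of continuous exposure alongside activin, which leaves its effects when pulsed or given alone open. Hormonal control therefore does differ between these mouse pituitary fractions, although a rare responsive cell type could go unnoticed in the pooled flow-through.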